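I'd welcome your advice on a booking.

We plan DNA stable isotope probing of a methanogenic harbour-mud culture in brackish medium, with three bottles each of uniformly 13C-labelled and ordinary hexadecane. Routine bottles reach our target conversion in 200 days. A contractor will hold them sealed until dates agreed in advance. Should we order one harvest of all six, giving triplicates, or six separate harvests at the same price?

A single harvest stakes everything on a time learned from just one of your treatments. If the other starts late, every replicate will agree on a misleading negative. Biochemists get the same false answer when they scan a slow heme-binding protein straight after mixing, hours before its signal develops.

Here the signal is heavy DNA, and on day 200 there may be too little to identify the degraders.

Cultures like yours can consume fully labelled hexadecane many weeks later than the unlabelled form. The cause is unknown, and the small ordinary isotope effect is no reassurance. Since you cannot monitor methane, order separate harvests. Reasonable planning dates are days 180, 200 and 230 for the controls, and days 210, 280 and 340 for the labelled bottles. Have methane or residual alkane measured before each extraction, then pair labelled and unlabelled bottles by conversion, whatever their ages.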